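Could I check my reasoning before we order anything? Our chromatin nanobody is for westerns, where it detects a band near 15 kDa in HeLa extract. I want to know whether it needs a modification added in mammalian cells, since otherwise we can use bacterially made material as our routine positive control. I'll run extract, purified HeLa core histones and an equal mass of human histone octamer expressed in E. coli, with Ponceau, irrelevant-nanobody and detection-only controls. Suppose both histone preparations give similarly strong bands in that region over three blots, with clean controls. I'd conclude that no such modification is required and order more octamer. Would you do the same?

Your comparison rests on E. coli making the histone sequence without the marks that mammalian cells add. That is why recombinant histones serve as unmodified references, and it holds for an ordinary octamer preparation. Bacteria can do some processing and occasional acetylation, but they are very unlikely to install a mammalian mark so extensively that the signal matches HeLa histones.

The direction of your result helps as well. If the bacterial lane were blank, you would have to distinguish a missing modification from a missing variant or an altered terminus. A strong band shows that whatever the nanobody needs is present. Differences in octamer folding matter little, since both preparations are denatured on the gel, and westerns are your intended use.

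Could the band be misleading? Histones are very basic and can attract probes nonspecifically, but the irrelevant nanobody addresses general stickiness, and the detection-only control covers the downstream reagents. Ponceau will expose a large loading or transfer difference. A bacterial contaminant would have to run in the same region and happen to give a similar signal, which is a remote explanation for purified material. The core histones do run close together, so you may not learn which one is bound, but your decision doesn't depend on that. It is also conceivable that the extract band is an unrelated protein of the same size, although strong binding to purified HeLa histones makes a histone much the simpler reading.

Saturation could make unequal signals look alike, and that would matter if you were claiming that modifications have no effect on affinity. You are claiming only that none is required, which remains true even if a mark improves binding somewhat. Likewise, a routine positive control needs only to give a dependable band under your blotting conditions, and three blots would have shown that directly.

So yes, with the result you describe, I would conclude that the nanobody needs no mammalian modification for detection on a western, and I would order more octamer.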